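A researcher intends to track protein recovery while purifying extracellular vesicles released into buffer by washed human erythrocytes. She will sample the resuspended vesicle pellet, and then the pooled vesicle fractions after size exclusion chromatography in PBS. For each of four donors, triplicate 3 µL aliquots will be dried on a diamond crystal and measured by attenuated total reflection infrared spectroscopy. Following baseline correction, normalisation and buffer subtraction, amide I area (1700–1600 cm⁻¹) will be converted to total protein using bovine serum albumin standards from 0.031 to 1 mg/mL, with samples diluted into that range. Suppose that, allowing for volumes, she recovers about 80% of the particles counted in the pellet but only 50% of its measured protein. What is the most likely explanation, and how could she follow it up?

Amide I absorbance measures protein whether or not it belongs to vesicles. An erythrocyte vesicle pellet carries free haemoglobin and other soluble proteins, which size exclusion separates into later fractions. Protein recovery should therefore fall below particle recovery if purification works.

The main measurement risk is a difference between the dried films. A 3 µL drop of PBS leaves roughly 30 µg of salt alongside only 0.1 to 3 µg of protein, so salt largely determines how much protein lies within the micrometre or so that is probed. Buffer subtraction would not correct a mismatch in film structure. With both samples and the standards in PBS, however, the films should be similar, and the calibration covers the working range. Normalisation must likewise preserve concentration information, as scaling to a buffer band does. Explaining the whole gap would require a 1.6-fold difference in response, which is unlikely with matched buffer.

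Vesicles also differ from albumin in protein composition and in containing lipids, including sphingomyelin, which absorbs in the amide I region. This error would not cancel exactly, because the purified sample has more lipid per unit protein. It should nevertheless be small in these protein-rich vesicles, and would raise apparent protein recovery.

The likeliest explanation is therefore removal of non-vesicular protein, mainly haemoglobin, with a modest loss of vesicles. If the recovered vesicles are representative, 0.5/0.8, or roughly 63%, of the pellet protein was vesicular, and particles per unit protein have risen 1.6-fold. She can follow this up by measuring amide I, haem absorbance near 415 nm and particle counts in the later fractions, concentrating them if necessary while keeping the salt matched. They should contain roughly 35 to 40% of the starting protein and few particles.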